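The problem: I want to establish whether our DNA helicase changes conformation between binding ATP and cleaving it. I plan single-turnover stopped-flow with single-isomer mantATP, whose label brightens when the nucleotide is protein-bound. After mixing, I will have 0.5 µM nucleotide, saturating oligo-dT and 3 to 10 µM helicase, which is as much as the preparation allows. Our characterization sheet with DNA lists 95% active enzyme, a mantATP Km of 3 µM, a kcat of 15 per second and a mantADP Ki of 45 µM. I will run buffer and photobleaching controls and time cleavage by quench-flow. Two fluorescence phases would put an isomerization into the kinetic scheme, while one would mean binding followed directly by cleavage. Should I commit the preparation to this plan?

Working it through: Your interpretation depends on a second fluorescence phase having no source other than an isomerization, so consider what plain binding, cleavage and release would produce.

Your kcat/Km puts the association constant at about 5 per micromolar per second or higher, giving binding rates of at least 15 to 50 per second across your range. Fluorescence rises as the complex forms. Cleavage and product release must each run at 15 per second or faster. Would the label then stay bright? Treating the 45 µM Ki as a dissociation constant, only about 6 to 18% of the mantADP remains bound at your enzyme concentrations. Most of the enhancement should therefore disappear. The simplest mechanism already predicts two phases, a rise and a fall.

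Excess enzyme cannot rescue this, because holding the product would take far more than you have. Mixed label isomers and inactive protein are unlikely complications given your reagents, and your bleaching control will not remove a fall caused by real dissociation.

Could you count only rising phases? A second rise preceding cleavage would be informative, and quench-flow would help place it. However, any obligatory isomerization must also run at 15 per second or faster, so it could merge with binding or be hidden by the decay. It might also leave brightness unchanged. A single rise would exclude very little, and your roughly threefold concentration range may not reveal a rate plateau.

I am confident that the phase-counting rule fails, though whether your helicase isomerizes remains open. I would not commit the preparation yet. Use a small portion to reverse the concentrations, with about 0.5 µM helicase on DNA and mantATP in increasing excess, exciting through tryptophan, if your protein allows, to limit background. Rebinding then keeps the sites occupied, and protein supply no longer limits the range. Commit the rest only if you find a saturating phase, and assign it to a pre-cleavage change only if it outruns cleavage in quench-flow under those same conditions.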